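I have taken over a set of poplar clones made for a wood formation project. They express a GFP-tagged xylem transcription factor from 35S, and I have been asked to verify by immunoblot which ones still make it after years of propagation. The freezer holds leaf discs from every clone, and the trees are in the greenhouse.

Those discs could mislead me. Even under 35S, a regulator may be destroyed in foliage and survive where its own gene is most active. I will scrape developing xylem from comparable stems and blot it beside leaf, with wild-type controls, since I do not know whether this factor behaves that way. Whichever tissue gives dependable bands becomes my screening material. Before calling any RNA-positive clone a failure, I will treat its live leaf protoplasts with 50 µM MG132 or DMSO and sample at zero, two and four hours. Rescue by MG132 alone would suggest proteasomal loss.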